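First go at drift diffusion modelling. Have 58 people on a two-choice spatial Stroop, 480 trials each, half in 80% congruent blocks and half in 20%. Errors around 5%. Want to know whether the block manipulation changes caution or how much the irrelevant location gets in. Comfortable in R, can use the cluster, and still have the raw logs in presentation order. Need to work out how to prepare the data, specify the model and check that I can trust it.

I'd fit the diffusion model for conflict tasks (DMC), using DMCfun or dRiftDM in R. It separates caution (the boundary) from the influence of location (the amplitude of a brief automatic activation). A standard constant-drift model handles the fast errors and shrinking interference typical of spatial tasks poorly.

Keep errors, and remove practice, each block's first trial, and RTs below about 150 ms or above 2 s. Before deleting anything, derive previous congruency, stimulus repetitions, and whether the required response matches the one from that location's last appearance in the block, however far back. Then plot accuracy by RT bin and interference by RT quantile for each block type, as these are the patterns the model must reproduce.

Fit both block types jointly, which dRiftDM allows, letting boundary and amplitude differ. Share controlled drift, activation time course, non-decision time and variability parameters between them, and fix the activation shape at 2 and diffusion noise at the package default. Never let the boundary depend on current congruency, which people can't know in advance. Compare this with boundary-only, amplitude-only and no-change versions, and check that your conclusion survives freeing drift or non-decision time. Use differential evolution from several seeds, with one participant per cluster job, and report the mean within-person changes with confidence intervals.

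Your main limitation is the rare cells, which have 48 trials each and often only a handful of errors. So before interpreting anything, simulate about 100 studies with your exact trial counts under each version, then refit them. Check especially that a pure boundary change isn't recovered as an amplitude change, or the reverse. Overlay the fitted predictions on your plots too. If individual recovery is poor, fit group-averaged quantiles and accuracy, and bootstrap over participants.

Finally, check that the block effect holds after both congruent and incongruent trials. Even then, a location may retrieve its last response, favouring whichever trial type is common in that block. This may not hold in your task, so check whether adding the match predictor shrinks the congruency by block interaction in a mixed model of correct RTs. If it vanishes, an amplitude change needn't reflect sustained control. If it survives, people could still have learned that location predicts the opposite response in the 20% blocks. Either way, describe lower amplitude as reduced net influence of location.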